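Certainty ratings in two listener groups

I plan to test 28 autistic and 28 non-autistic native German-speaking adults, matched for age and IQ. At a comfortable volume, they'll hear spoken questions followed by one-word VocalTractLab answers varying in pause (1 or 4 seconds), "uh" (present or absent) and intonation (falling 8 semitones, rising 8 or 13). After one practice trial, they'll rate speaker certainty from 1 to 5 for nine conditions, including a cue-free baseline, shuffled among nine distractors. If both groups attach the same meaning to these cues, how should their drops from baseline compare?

Your comparison depends on both groups hearing the cues, so I first considered differences in hearing or pitch perception. Eight semitones is a frequency ratio of about 1.6, and 13 is more than an octave, whereas listeners typically detect speech pitch movements of roughly a semitone or two. The pauses differ fourfold, against timing thresholds of roughly 10 to 20%, and "uh" is a whole syllable. At a comfortable volume, one group would need widespread, marked impairment to miss these, which is unlikely.

The scale could also run out. A baseline of roughly 4.5 leaves 3.5 points to fall, so if each cue costs roughly a point, combinations will approach the floor. That could hide a real difference in the strongest conditions, but it would not separate groups with the same interpretation and similar baselines. Your milder conditions should retain room to show one.

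If both groups attach the same meaning to the cues, you should see about equal drops from baseline, with the largest for combined cues and no systematic group by condition interaction. Show the baseline means alongside the drops, and give the conditions away from the floor most weight when judging similarity.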